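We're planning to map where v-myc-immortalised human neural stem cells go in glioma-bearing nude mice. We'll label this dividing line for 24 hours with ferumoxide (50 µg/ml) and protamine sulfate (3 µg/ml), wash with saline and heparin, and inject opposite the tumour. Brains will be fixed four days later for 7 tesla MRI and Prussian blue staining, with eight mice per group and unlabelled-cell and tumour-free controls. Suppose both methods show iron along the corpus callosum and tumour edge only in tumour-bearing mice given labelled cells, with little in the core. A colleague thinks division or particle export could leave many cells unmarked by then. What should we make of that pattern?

I'll start by setting the iron load against the time available to lose it. This sort of labelling gives very roughly 10 pg per cell. If the cells kept doubling daily, four days would leave a sixteenth, or about 0.6 pg. That would be marginal for isolated cells on MRI, although clusters and blue granules could still be detected. But that assumes culture-speed growth, and grafted cells usually slow considerably, even with v-myc. One or two divisions seem more likely, leaving roughly 2.5–5 pg, which should stain readily.

Could export finish the job? The particles sit in endosomes and lysosomes, and clearance from cells that divide slowly generally takes a week or more. Even losing another half would leave roughly 1–2 pg. To hide a large population in the core, those cells would need to lose well over nine-tenths of their label while cells at the neighbouring rim kept theirs. They must also spend part of the four days getting there, so there is little time for such a difference to develop.

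I also wonder whether the iron might belong to something else. Tumour bleeding should show up in the unlabelled-cell controls, and simple spread from the injection should show up in the tumour-free mice. Macrophages will take up some label from dead cells, but it is less plausible that they would produce the whole tumour-dependent trail across the callosum. A v-myc or other graft-specific stain on adjacent sections would confirm the carriers.

I would read the pattern as tumour-directed migration along the corpus callosum, with accumulation at the tumour edge and little penetration of the core by day four. Some cells will be missed, so iron shouldn't be converted into cell counts, but label loss is unlikely to change the map. Your colleague's concern would carry much more weight after several weeks.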